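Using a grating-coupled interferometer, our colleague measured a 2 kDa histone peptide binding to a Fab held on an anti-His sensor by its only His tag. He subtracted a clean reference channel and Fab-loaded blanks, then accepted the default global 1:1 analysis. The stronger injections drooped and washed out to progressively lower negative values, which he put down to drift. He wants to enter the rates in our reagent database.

Those entries would probably overstate kd and carry a distorted ka. Drift that grows with dose suggests that binding is releasing Fab, which blanks without peptide cannot correct. Like SPR, this instrument responds to surface mass, so shedding 1% of the Fab hides about 25% of the saturating peptide response.

He should export the traces and analyse each phase separately. Association should end at the plateau, before the droop, and be fitted to R = Req × (1 − exp(−kobs × t)). Regressing kobs on molar concentration gives ka as the slope. Washout, timed from its start, needs R = A × exp(−kd × t) + offset, with the offset free to fall below zero. Dividing kd by ka gives KD.

Neither the mechanism nor the correction is firmly established. He should confirm that kobs is linear with an intercept near kd, that kd does not increase with dose, and that changing windows or removing the strongest injection matters little. Failing that, he should repeat with biotin capture. The entry should state exclusions, format and attachment.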